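It is tempting to blame a poor gradient when a bacterial envelope complex comes out full of wall-binding proteins. The fault probably lies earlier: enzyme added to intact cells misses sheltered wall, whose fragments carry those proteins along. Exposing the wall before digestion helps. Adding a reagent, you see, doesn't guarantee its arrival.

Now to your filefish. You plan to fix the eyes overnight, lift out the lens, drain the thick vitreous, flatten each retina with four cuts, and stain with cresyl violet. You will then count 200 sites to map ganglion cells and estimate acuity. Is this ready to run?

Draining may leave a coating over your target, and coated regions generally receive less reagent. Your dye is like that enzyme, and your neurons like the sheltered wall, although your penalty would be missing cells instead of contaminants.

In triggerfish, vitreous can hold fastest along the central meridian and weaken staining. That probably makes a continuous streak seem patchy, its peak two to three times too low, beside normal peripheral counts. For filefish this is only my suspicion, so test it first. Drain one retina as planned, and thoroughly clear its partner without scraping the cells. If gel matters, the cleared meridian should stain better and yield more cells. Keep spares, and map only retinas stained evenly from centre to edge.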